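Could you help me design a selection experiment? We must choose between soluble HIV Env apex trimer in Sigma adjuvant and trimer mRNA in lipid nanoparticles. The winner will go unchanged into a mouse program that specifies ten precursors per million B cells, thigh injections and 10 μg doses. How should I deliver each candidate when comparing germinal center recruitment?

With such different candidates, I first ask whether a common procedure would hide what one could achieve under its own best conditions. This protein can indeed look inactive in muscle while priming rare precursors intraperitoneally. But that misleads only if you want to know its potential under conditions you are free to change. Your program fixes the route, so intramuscular performance is exactly what you need to measure.

Inject both candidates into the thighs at 10 μg, 24 hours after cell transfer and within approved volumes. Collect inguinal nodes on day 13, and choose according to the percentage of germinal center B cells that are epitope-specific donor cells.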